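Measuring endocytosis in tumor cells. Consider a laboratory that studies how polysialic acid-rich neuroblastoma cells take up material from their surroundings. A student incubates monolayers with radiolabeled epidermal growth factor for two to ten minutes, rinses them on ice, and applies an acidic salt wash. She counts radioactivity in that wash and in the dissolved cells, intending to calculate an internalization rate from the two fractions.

The conventional analysis is appropriate. Whether an acid wash works depends on what is bound and how it is held. A phage attached to polysialic acid on these same cells can withstand acid and inflate the apparent internal pool. Measuring its entry calls for repeated competition with the soluble sugar, together with an unlysed blank.

Here the ligand is epidermal growth factor, which readily leaves its own receptor at low pH. The polysialic acid on the cells does not alter the choice of wash, and adding the soluble form would serve no purpose.

The student should therefore proceed with a standard strip, such as 0.2 M acetic acid and 0.5 M NaCl for about five minutes on ice. Released counts represent surface ligand, and retained counts represent internal ligand. Both are corrected for nonspecific binding using wells with excess unlabeled growth factor. She then plots the ratio of internal to surface counts against time. While surface binding is roughly steady and little label has been degraded or recycled, the slope estimates the internalization rate constant.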